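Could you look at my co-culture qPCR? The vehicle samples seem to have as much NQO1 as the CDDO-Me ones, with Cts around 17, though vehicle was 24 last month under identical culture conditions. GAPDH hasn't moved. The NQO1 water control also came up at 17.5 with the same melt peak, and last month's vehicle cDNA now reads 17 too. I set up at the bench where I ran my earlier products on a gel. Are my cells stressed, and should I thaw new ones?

This is almost certainly contamination with your earlier NQO1 PCR product, so don't thaw new cells. Stress can't make water amplify or move last month's cDNA from 24 to 17. Opening products at the gel bench probably spread amplicon into a reagent or pipette, and at over 100 times your true vehicle signal, it would hide any induction. GAPDH is unchanged because its primers don't amplify that product.

Discard the opened water, working primers and master mix used there. Clean racks and pipette exteriors with fresh 10% bleach, leave it for ten minutes, then rinse with water, as ethanol won't destroy DNA. Move setup elsewhere, ideally to another room, with a clean coat, filter tips and pipettes that have never handled PCR products.

Before spending samples, run four to six NQO1 water controls with fresh reagents. They should be blank. If they still amplify, suspect the primer stock and reorder it. If contamination persists, switch to primers targeting a different region of NQO1, so the old product can't serve as template.

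Once the blanks are clean, retest last month's vehicle cDNA. A return to about 24 means that tube is fine, while an early Ct means it is contaminated too. For the current experiment, I'd remake cDNA from the stored RNA with clean reagents and include no-RT controls. You only need to repeat the treatment if those show that amplicon has reached the RNA.

Disregard this run's NQO1 values, including the CDDO-Me ones. Last month's results stand if their water controls were clean. From now on, keep primers and water in single-use aliquots, and never bring finished plates or gel equipment into the setup area.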